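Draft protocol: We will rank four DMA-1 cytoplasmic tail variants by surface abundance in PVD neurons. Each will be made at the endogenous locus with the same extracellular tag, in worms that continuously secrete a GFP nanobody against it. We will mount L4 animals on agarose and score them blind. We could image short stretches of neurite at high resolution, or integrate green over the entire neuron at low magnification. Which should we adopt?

Comments: Mislocalization through overexpression is the obvious worry, but editing the endogenous locus answers it.

More important is the unlimited interval between labelling and observation. A marker that survives transport tells you about its past as well as its present address. Immunologists meet this when CD3 passes from T cells onto natural killer cells, which are then counted as the wrong type.

Here, nanobody passes from the surface into endosomes with DMA-1, and low magnification would count it all as surface. A tail variant that internalizes poorly could rank last despite having the most receptor on the membrane.

Adopt high resolution. This reporter labels receptor that was ever exposed, and its signal is probably mainly internal, even allowing for quenching and digestion. Blocking uptake through AP-2 loss dims PVD; whether your variants do likewise needs testing.

1. In wild type, compare summed punctate and diffuse green to find the larger pool.
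2. Use RAB-7 and AP-2 overlap to distinguish endosomes from surface clusters.
3. Add a cytoplasmic red tag to check each variant's expression and retention in the cell body.
4. Record green intensity and puncta per micron separately. Where both fall, suspect reduced uptake, and rank that variant only on signal assigned to the surface.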